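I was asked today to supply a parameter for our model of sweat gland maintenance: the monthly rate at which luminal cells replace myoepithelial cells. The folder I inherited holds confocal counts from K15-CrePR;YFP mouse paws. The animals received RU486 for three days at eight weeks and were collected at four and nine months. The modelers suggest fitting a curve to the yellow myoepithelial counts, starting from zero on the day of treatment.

That starting zero worries me. K15 seems to become less selective as glands mature, so even brief adult dosing marks myoepithelial cells directly. They survive for months, and my fit would turn them into a replacement rate even if no replacement occurred. These counts cannot give me the parameter.

I need animals labeled during morphogenesis and then aged. I will pilot a pup dose, give RU486 daily on postnatal days 5–9, and stain day 22 paws for K8 and smooth muscle actin. From each mouse's stacks, I will calculate labeled myoepithelial cells over all labeled coil cells. I need nearly zero, with luminal labeling clearly above vehicle. Failing that, I will reduce the dose or validate another driver.

Littermates will reach four and nine months without more drug, alongside separately housed vehicle litters. Keeping coil, duct and epidermis counts apart, I will fit a rate only if myoepithelial labeling exceeds what baseline contamination and leak explain.

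Labs disagree on this window, so I will check it against adults induced in parallel with the same reporter.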